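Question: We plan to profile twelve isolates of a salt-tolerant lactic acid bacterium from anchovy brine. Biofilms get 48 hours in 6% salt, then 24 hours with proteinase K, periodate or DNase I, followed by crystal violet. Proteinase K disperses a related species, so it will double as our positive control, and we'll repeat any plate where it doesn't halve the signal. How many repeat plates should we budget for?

Best answer: Look at the acceptance rule before counting plates. It borrows a direction of response from another organism, for a treatment that can affect both how much sample remains and how strongly that sample stains. When those two effects compete, their balance can reverse even between close relatives.

If your isolates stay attached after proteolysis and absorb more violet, perfectly good plates will fail your rule every time. No repeat budget would cover that, and you would be throwing out the valid DNase results on the same plates.

With this kind of organism and schedule, protease can give heavier staining than the control, and so can periodate. They may be relaxing the layer without freeing it, though that is unproven. DNase can be the only one of the three that lowers the signal, salt notwithstanding, which suggests a DNA scaffold even at two days.

Drop the halving rule. Accept plates on clean cell-free blanks and consistent buffer controls, and verify each enzyme on a known substrate in spent medium. Put the repeat budget into three independent cultures per isolate, with spare wells for attached cell counts wherever staining rises. Analyse each isolate's blank-corrected ratio to its complete buffer control with a two-sided test.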